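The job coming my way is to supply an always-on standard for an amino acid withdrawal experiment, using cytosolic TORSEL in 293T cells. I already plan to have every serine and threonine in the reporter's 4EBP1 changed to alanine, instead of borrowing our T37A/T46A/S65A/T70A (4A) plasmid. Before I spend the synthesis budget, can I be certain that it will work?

For constitutive puncta in these cells, I'm on firm ground. The fully mutated reporter clusters without treatment and ignores Torin1, whereas 4A still climbs with the drug and so understates the ceiling. I just have to see that the order covers the four major sites too, since the other substitutions alone won't force clustering.

What I can't promise is that withdrawal will mirror Torin1. The 4A response isn't established for starvation, and even the drug result varies by lab. That gives me no reason to trust 4A, so the full mutant remains the right starting point.

My first plate will carry wild type and both mutants, with 12 hours of vehicle or 50 nM Torin1, plus a set of starved wells. I'll match brightness, then tally puncta per cell and the percentage of cells with over ten. I'm looking for wild type to rise while the new construct stays high throughout. I'll place the order today and schedule that plate ahead of the main experiment.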